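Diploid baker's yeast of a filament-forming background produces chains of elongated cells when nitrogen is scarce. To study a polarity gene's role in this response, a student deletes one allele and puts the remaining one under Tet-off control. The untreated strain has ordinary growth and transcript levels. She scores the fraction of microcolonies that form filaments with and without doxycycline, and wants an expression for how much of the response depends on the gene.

A repressed cell has been changed twice, first by strain construction and then by the drug. Either change can reduce filamentation.

Let the wild-type response be W. Removing an allele and replacing the promoter multiplies it by a factor b, giving the untreated response U = bW. Repression multiplies that by r, giving R = rbW. Therefore:

b = U/W, r = R/U, and the total effect is R/W = b × r.

In the student's ratio, b cancels, so no amount of replication can recover it. Treating r as the total assumes b = 1. Growth and transcript levels cannot establish this, because b describes filamentation. If b were one half, half the normal response would be gone before her comparison began. If construction had already caused nearly the maximum defect, r would approach 1 even for an important gene.

The algebra dictates the experiment. To obtain b, she must score the wild-type parent. To attribute b to the gene, she must integrate a copy with its own promoter and terminator, using about 1 kb of each flank, into the conditional strain. She then scores all three strains side by side, with and without doxycycline, choosing a dose that represses but largely spares growth if the gene is essential. Should the drug multiply the wild-type response by d, she replaces R with R/d.

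She reports all three ratios and interprets b first. When its confidence interval across independent cultures excludes a meaningful departure from 1, r suffices. When b is low and the add-back rescues, the baseline loss also belongs to the gene. Failed rescue points to a second mutation, the construct or a bad add-back.

An independent transformant checks the conclusion, and heat or wall stress can reveal further baseline weakness. A heterozygous deletion separates copy number from regulation. Nothing in this derivation predicts how often b differs from 1, or guarantees that R reaches the null value.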